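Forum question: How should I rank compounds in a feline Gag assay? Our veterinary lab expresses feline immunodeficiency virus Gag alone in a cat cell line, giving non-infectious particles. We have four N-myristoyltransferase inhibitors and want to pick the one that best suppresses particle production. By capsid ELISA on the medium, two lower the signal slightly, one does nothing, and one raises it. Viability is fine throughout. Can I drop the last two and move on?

Best answer: Ranking by the drop in supernatant antigen is the usual approach, but it treats soluble Gag as though it were particles. When myristoylation is blocked, Gag that fails to assemble may still get out. The compound that raises your signal could therefore be your strongest inhibitor.

Rank them by what pellets instead. Confirm that each nontoxic dose reduces labeling with a clickable myristate analog. Give the medium a 10-minute clearing spin at 3,000 g and set aside some for total antigen. Layer the rest over 20% sucrose and spin for one hour at 4°C and roughly 120,000 g. Blot the same proportion of every pellet, plus lysates, and express each measurement relative to its vehicle control.

Favor the compound with the least pelleted Gag and preserved cellular Gag. If a lane is blank, spike that treated medium with vehicle supernatant and spin again. A restored band shows that recovery works.

The evidence for rising antigen is narrow and concerns HIV-1 Gag, so check your feline system by assaying the liquid above the cushion.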